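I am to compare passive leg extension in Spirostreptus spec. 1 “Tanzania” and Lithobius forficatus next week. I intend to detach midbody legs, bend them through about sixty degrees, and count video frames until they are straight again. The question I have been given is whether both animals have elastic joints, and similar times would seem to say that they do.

Above all, I must test each joint alone, cutting both neighboring segments at their midpoints and leaving the ends open. That removes any pressure from trapped fluid, which whole-leg timing cannot distinguish from elasticity.

Fresh whole legs will straighten quickly in both animals. The millipede's will need several seconds once the coxa is gone, and its isolated joints will not extend, while the centipede's will stay fast. Matching whole-leg times would hide that difference. I will repeat my sixty-degree bend on the open pieces and reserve the word elastic for those that spring back.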